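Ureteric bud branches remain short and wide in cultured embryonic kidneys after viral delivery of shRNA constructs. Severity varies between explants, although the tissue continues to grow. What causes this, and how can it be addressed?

Short, wide branches in growing tissue most likely reflect a failure of tubule elongation. Ureteric stalks lengthen and narrow through cell intercalation, which depends on planar polarity signalling, adhesion and actomyosin. If the knockdown disrupts this, new cells add girth instead of length. The variable severity probably reflects uneven transduction, because virus reaches the outer mesenchyme much more readily than the bud.

The second possibility is toxicity from the virus, polybrene or hairpin itself. The quickest test is to compare untreated, non-targeting and knockdown explants at matched titre, using each embryo's other kidney as its control. If the non-targeting virus also shortens branches, lower the dose and keep polybrene at or below about 4 to 8 micrograms per ml. If only one of two or three effective hairpins does it, suspect an off-target effect and replace that hairpin.

If untreated kidneys are stubby too, correct the culture. Use stage-matched kidneys, usually E11.5 to E12.5 for mouse, with intact mesenchyme, on 0.4 micron filters at the air-medium interface in DMEM/F12 with 10% serum. Omit any added GDNF, since excess swells the tips.

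To reduce variability, use a fluorescent reporter and plot severity against the fraction of bud cells infected. Microinjecting virus into the lumen can improve delivery, as can infecting isolated buds and recombining them with fresh mesenchyme. Recombination also shows which tissue needs the gene. Confirm knockdown by staining or in sorted cells, since whole-kidney qPCR can hide it.

Image about ten explants per condition daily for three days, measuring stalk length, stalk width and tip number separately. Wide stalks with normal proliferation favour defective rearrangement, whereas swollen tips with few branches point towards GDNF/Ret signalling.

If independent hairpins agree and an shRNA-resistant cDNA restores elongation, you have a real phenotype to study. If delivery stays too patchy, move to conditional deletion with Hoxb7-Cre.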